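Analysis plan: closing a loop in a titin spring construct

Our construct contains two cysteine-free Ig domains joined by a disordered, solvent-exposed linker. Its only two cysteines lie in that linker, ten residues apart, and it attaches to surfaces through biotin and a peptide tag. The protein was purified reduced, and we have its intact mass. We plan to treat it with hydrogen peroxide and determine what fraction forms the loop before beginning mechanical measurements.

We will use peroxide alone, as planned. It tends to fall short when a cysteine pair is buried within a folded domain, where copper catalysis may be needed. Both cysteines here lie on an exposed linker, so the oxidant can reach them, and adding copper would bring an unnecessary risk of side-chain damage.

After removing reductant, we will treat dilute protein with peroxide and withdraw samples over time, desalting each promptly. Free thiols will be measured with Ellman's reagent. The fraction consumed is one minus the ratio of treated to untreated thiol content, normalized to protein concentration.

Thiol loss alone does not establish loop closure. We will therefore look for the 2 Da decrease expected from one disulfide, check for oxygen adducts, and run a nonreducing gel to detect chains linked to each other. The shortest incubation giving near-complete conversion to oxidized monomer will be used for the main batch, followed by size exclusion.

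No TCEP will be added afterward, since it would reopen this accessible bond and our attachment chemistry needs no free thiols.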